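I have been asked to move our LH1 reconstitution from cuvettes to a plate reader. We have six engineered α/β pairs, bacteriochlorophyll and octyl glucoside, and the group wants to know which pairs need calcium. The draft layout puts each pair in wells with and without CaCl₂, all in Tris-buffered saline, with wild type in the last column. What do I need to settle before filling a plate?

The saline has to go. A marginally stable pair can lose all detectable calcium-free assembly at an ionic strength of only about 0.06 M, so I could score calcium as essential when it merely helps. I will work near 0.02 M, using 50 mM Tris at pH 8.5 without added salt. Classic phosphate, around 0.12 M, is no remedy. My wild-type column cannot warn me, because wild type tolerates such buffers. Evidence for the salt limit is thin, so I will add a separate NaCl series for each pair.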